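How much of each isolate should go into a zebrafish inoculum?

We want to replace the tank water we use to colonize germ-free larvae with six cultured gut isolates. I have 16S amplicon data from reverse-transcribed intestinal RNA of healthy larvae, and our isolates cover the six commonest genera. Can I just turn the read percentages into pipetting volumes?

Best answer: Get a DNA profile first. You pipette cells, but RNA reads reflect ribosomes, whose number per cell varies with taxon and growth state. They can inflate the top genus or put another first. Divide each member's mean DNA abundance by the total for all six, then mix suspensions of equal viable density in those proportions. In insects, otherwise helpful strains in RNA-based ratios can give worse survival than no bacteria. That evidence is thin and labs' results are mixed, so check your fish's survival and growth against tank-water and germ-free controls.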